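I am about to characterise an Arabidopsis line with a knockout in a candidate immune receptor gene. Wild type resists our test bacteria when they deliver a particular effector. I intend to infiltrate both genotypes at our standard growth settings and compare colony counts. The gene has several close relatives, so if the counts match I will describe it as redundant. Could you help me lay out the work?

Add a second temperature before you use that word. Matching counts show only that the gene is dispensable under the conditions tested. Col-0 lacking RPS4 resists infiltrated DC3000(avrRps4) normally at 22°C, with SNC1 providing some of the cover, yet is fully susceptible at 24°C. That finding varies between laboratories and is not established for other receptors, so treat warming as the first thing to try on yours.

Raise and infect both genotypes at your standard temperature and at a warmer one where wild type still resists. Give each both effector-carrying and empty-vector bacteria, and calculate protection as the drop in log count due to the effector. Keep light and humidity equal, then repeat with the chambers exchanged.

If wild type is unprotected, cool down or troubleshoot. Full protection in the knockout at both temperatures means either a backup working at both or no role for the gene. An equal loss at both lets you use either. If the loss is greater in the warmth, measure the gene's contribution there and report both results, with accession and temperatures.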